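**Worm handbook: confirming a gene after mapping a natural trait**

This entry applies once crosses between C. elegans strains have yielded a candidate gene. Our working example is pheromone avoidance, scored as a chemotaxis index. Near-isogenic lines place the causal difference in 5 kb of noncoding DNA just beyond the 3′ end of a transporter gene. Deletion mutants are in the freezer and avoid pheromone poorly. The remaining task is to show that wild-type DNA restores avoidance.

1. Verify the candidate with independent alleles and complementation tests, so that a failed rescue is interpretable.
2. **Select overlapping fosmids extending roughly 25–40 kb upstream and downstream.** This choice matters most. A single clone covering promoter, gene and interval may omit essential elements, because mapping cannot detect sequence that the strains share. Include all of any neighbor containing the interval.
3. Co-inject the clones at about 10 ng/µL each with a fluorescent marker. Recombination in the array can rebuild the region.
4. Prepare single-fosmid, compact-construct and marker-only lines in parallel. These reveal whether less DNA suffices and whether the marker affects chemotaxis.
5. Test at least three independent lines per mixture in at least three assays each, because arrays vary. Score every phenotype separately.
6. When only the combination works, trim both ends to locate the requirement. Also test a transporter-disrupted version, since the span carries other genes.
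7. When nothing works, widen coverage or use complex genomic carrier DNA, because missing elements or silencing can hide a correct candidate.

The suggested flanks derive from a single locus. Trimming will show whether yours needs less.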